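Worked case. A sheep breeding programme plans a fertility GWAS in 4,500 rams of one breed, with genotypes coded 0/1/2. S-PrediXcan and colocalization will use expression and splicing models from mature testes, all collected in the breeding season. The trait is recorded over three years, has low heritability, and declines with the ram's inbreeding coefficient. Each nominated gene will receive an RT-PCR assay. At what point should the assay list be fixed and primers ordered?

Seasonal changes in the testis are an obvious concern, but collection is confined to the relevant season.

The schedule rests on a screen that looks for one shape of effect. Such a screen favours causes with that shape, and careful validation afterwards cannot recover those it passed over.

Here the screen looks for equal increments per allele, whereas inbreeding depression suggests that some harmful alleles are recessive. For a fully recessive allele of frequency q, the additive test keeps about 2q/(1+q) of the signal. At q = 0.2, a potential chi-square of 60 becomes roughly 20, below the genome-wide threshold of about 30. An important gene could thus go without an assay. Inbreeding depression can also arise from many tiny effects, so the presence of mappable recessive loci needs checking.

The order should therefore wait for two further scans, coded 1/0/0 and 0/0/1, of variants whose tested homozygotes exceed about 0.5%. The better result is kept for each variant, with 1/0/0 effects reversed in sign. Where recessive peaks are stronger, their unthresholded statistics replace the additive ones in both S-PrediXcan and colocalization, although the prediction weights remain dosage-based. This approximation has limited support, from cattle, so inflation away from peaks must be examined in the sheep data. Apply Bonferroni correction separately to genes and intron clusters, retain hits with PP.H4 above 0.8, and order primers once conditioning on the best colocalized variant removes the peak.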